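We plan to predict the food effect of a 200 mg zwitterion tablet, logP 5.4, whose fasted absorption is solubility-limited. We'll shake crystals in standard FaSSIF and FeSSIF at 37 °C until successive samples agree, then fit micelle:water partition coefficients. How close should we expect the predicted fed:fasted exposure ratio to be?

Incomplete equilibration is the usual worry, but sampling to a plateau covers that. I'd look instead at measuring a constant in a simplified fluid and applying it to a richer one. The constant describes the fluid as well as the solute, so whatever the missing ingredients do is left out of the prediction.

Your media lack the gut's fatty acids. Oleic acid can roughly halve a lipophilic zwitterion's fasted solubility and shift fed solubility either way with pH, possibly by altering micelle charge. I'd therefore suspect that fasted exposure will come out too high and your ratio too low, though the evidence is from one compound.

Prepare each medium with and without oleic acid and cholesterol, using 0.53 and 0.027 mg/mL respectively for fasted, and 6.5 and 0.72 for fed. Measure fasted solubility at pH 6.5 and fed at pH 5, 6.5 and 7. Fit the standard and supplemented pairs separately, simulate both prandial states with each, and favour the supplemented prediction provisionally until you can check fasted clinical exposure.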